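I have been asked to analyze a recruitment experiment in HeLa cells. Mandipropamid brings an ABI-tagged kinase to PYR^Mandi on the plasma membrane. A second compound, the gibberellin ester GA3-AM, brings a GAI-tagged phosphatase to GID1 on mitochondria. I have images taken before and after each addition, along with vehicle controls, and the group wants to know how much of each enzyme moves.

Could the second compound also be working the engineered receptor? That happens with abscisic acid, because PYR^Mandi was made from an abscisic acid receptor and still responds weakly to micromolar doses of the ester ABA-AM. But our second compound is a gibberellin, with an unrelated receptor and its own partner, and that system is orthogonal to the mandipropamid one. I have no reason to hunt for a lower dose. I will measure each enzyme's enrichment at its anchor, compare it with vehicle, and credit each change to the intended compound.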